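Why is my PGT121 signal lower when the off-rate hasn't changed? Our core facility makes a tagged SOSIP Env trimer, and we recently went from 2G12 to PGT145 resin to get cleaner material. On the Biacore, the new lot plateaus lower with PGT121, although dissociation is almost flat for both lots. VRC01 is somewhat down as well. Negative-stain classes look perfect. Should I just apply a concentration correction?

An Env preparation is a population of molecules with different glycans, and an antibody resin retains only those it binds well. The retained trimers can differ from apex to base while all looking native. PGT145 may thus have enriched molecules with fewer sites available to PGT121 and VRC01. The available sites still hold antibody tightly, which would explain your flat dissociation. A concentration correction would hide this.

Here is how to find out.

1. Review the signs of selection: poor column yield, low PGT145 stoichiometry, or existing neutralization curves that are shallow or plateau. Even complete neutralization leaves selection possible.
2. Do the decisive experiment, which is to load portions of the same supernatant onto PGT145, the less selective 2G12 and any other candidate, such as PGT151. Polish them all by the same size-exclusion procedure.
3. Capture them through the tag to the same level and run antibodies to every major epitope cluster. Don't use a remote epitope as a loading control, since it can shift as well.
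4. Keep plateau height and off-rate as separate readouts. Titrate Fabs and compute stoichiometry = (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Get glycan mass spectrometry site by site. A sample can be richer in Man9 overall yet poorer in it around the epitope you care about.
6. Use the resin that keeps the epitopes your users need. For general use, consider 2G12 or pooled preparations, though any advantage for immunization is untested.

Lower V3-glycan and CD4-site binding is the provisional expectation after apex selection. However, the evidence covers a single genotype and the link to glycans is correlative, so let steps 2 to 4 tell you the sign and size for your construct.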